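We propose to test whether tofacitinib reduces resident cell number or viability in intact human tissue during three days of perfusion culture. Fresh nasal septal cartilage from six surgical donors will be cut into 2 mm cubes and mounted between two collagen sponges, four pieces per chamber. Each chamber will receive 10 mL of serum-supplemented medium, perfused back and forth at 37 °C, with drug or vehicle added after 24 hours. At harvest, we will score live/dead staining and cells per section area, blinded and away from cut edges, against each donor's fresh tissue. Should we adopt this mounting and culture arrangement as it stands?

What would undermine this comparison is cells disappearing or dying because of the culture arrangement itself. With soft or lymphoid tissue, motile cells could migrate into the collagen sponges or wash into the medium, and a JAK inhibitor might alter that movement, confusing retention with survival. Septal chondrocytes, however, are enclosed in lacunae within dense matrix. Appreciable escape from undigested cartilage in three days is unlikely, and any early outgrowth should come from surfaces or residual perichondrium, outside your scoring region.

Nutrient supply is the next possibility. Medium will mostly flow around the cubes, but their centres are only 1 mm from a surface. Cartilage normally lives by diffusion, and its cells are largely glycolytic and tolerate low oxygen. Four cubes total about 32 microlitres of tissue in 10 mL, so medium exhaustion is improbable. Cutting will kill a rim of cells, which you already exclude, and soft sponges should not crush cartilage.

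Would the drug reach the interior? Tofacitinib is small and only moderately protein bound, so I would expect it to penetrate within hours, comfortably inside the 48 hours of exposure. Neither the serum nor the sponges should remove enough to defeat the experiment. Dead chondrocytes may remain in their lacunae, making cell counts slower to change than viability, but your live/dead staining covers that. Fresh tissue shows any loss caused by culture, while each donor's vehicle chamber isolates the drug effect.

I see no likely failure specific to this tissue and mounting, and am reasonably confident it will support the comparison you want. Yes, adopt the arrangement as it stands.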